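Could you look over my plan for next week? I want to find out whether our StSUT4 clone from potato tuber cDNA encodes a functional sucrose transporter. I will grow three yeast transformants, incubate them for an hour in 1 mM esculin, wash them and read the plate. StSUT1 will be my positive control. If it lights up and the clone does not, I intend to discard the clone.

Testing only at 1 mM could make you discard a good clone, because working StSUT4 can stay at background there while high-affinity StSUT1 glows. Start with 8 mM esculin, fully dissolved in 25 mM phosphate buffer at pH 5. Compare fluorescence per OD600 with empty-vector cells given the same solution, and add 20 mM sucrose to parallel wells, expecting it to remove about half the signal. Results vary between labs, so include both 1 and 8 mM on your first plate. Adopt the lowest concentration showing sucrose-sensitive uptake above background.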